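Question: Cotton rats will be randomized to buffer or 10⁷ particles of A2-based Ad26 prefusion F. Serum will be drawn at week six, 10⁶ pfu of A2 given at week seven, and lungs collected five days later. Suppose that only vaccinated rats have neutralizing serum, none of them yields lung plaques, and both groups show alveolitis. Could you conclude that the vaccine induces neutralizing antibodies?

Model answer: Unequal groups might be suspected, but allocation is random. The design does pit near-total protection against a heavy challenge, which can leave no infected responders while injuring everyone. With this vaccine, tenfold extra A2 gives almost no seropositive breakthrough and tends to increase background alveolitis. Studying breakthrough pathology instead takes B Wash 18537 at 10⁵ pfu after 2×10⁵ to 6×10⁵ particles.

Both problems may well occur here, but they can affect only observations made after challenge. The serum is drawn a week earlier, and nothing that later happens in the lung can alter it.

The conclusion is therefore sound. Compare week-six neutralizing titres between the groups in the ordinary way, including every animal. This question requires no change of strain, inoculum or vaccine dose.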